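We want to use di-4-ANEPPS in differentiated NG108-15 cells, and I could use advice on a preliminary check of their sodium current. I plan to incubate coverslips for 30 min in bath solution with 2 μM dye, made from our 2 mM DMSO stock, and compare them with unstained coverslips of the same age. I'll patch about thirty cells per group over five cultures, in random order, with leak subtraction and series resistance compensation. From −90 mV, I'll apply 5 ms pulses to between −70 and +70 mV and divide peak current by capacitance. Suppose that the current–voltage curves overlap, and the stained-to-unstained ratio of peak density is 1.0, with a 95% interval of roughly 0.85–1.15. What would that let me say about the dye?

The obvious reading is that this staining protocol has little or no effect on peak sodium current, with changes larger than about 15% in either direction being unlikely.

The stained cells also receive DMSO, which the controls lack, so could the solvent be affecting the comparison? Your 1:1000 dilution gives 0.1%, a level that ordinarily does little to sodium currents. There is also no difference here to be wrongly blamed on the dye. To hide a real dye effect, that small amount of DMSO would have to produce an equal and opposite one across the voltage range, which is implausible.

The straightforward reading holds. You can say that 30 minutes in 2 μM di-4-ANEPPS caused no detectable change in peak sodium current density or its current–voltage relationship in differentiated NG108-15 cells, with a ratio of 1.0 and a 95% interval of roughly 0.85–1.15. For a preliminary check of loading under these recording conditions, that is good reason to go ahead.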